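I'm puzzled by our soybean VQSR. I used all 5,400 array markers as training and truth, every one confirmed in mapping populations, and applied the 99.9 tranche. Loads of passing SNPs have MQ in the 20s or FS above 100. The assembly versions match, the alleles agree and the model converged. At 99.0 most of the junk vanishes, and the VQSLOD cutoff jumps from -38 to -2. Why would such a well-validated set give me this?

Your markers can be real and still look terrible in short reads, and training on those sites teaches the model to accept artefacts. The 99.9 tranche also lowers the cutoff until it retains 99.9% of the truth sites in your callset, so with at most 5,400, the worst five or so set the threshold. Soybean's duplicated genome makes it easy for a few markers to segregate perfectly on an array yet attract mismapped reads. Keeping them takes you to -38 and admits everything scoring higher. At 99.0, about 54 can be excluded, hence the jump.

To confirm, sort the truth sites by VQSLOD and inspect the bottom 50 for low MQ, strand bias, excess depth and heterozygosity in inbred lines. Then extract all the marker records from your raw calls and remove those with QD < 2, FS > 60, MQ < 40 or SOR > 3, checking these cutoffs against your distributions. Rerun on the raw callset with the survivors as both training and truth, but don't repeatedly prune on score alone, which is circular.

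Using 99.0 is reasonable meanwhile. If 99.9 stays noisy after cleaning, request 99.3, 99.5 and 99.7 tranches and stop before the cutoff plunges. Adding filters for MQ below 40 and FS above 60 will catch the remaining obvious junk.

Since 5,400 sites is a thin training set, adding SoySNP50K positions on your assembly should steady the model. Clean those too, since extra training sites won't fix a cutoff set by bad truth sites. If results remain erratic, ordinary hard filtering is a sound fallback.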